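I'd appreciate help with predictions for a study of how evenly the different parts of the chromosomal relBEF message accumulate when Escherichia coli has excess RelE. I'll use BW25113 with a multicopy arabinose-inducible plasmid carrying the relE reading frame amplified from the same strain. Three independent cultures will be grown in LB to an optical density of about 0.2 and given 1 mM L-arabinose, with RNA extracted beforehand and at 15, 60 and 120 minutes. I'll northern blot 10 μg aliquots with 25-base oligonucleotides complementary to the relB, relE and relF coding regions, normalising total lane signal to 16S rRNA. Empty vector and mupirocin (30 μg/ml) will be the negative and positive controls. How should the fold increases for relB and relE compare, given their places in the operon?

Excess RelE inhibits translation, preventing replacement of the unstable RelB antitoxin, and a high RelE-to-RelB ratio also disrupts repression of the operon. Chromosomal relBEF transcription should therefore rise. Since relB and relE share a promoter, you might expect similar increases, with some unevenness from RNA cleavage and decay.

However, the two probes are not measuring the same source. Your plasmid's relE sequence is identical to the chromosomal one, so the relE oligonucleotide will bind both messages equally well. An induced multicopy plasmid should contribute a large amount of RNA, and total lane signal adds it, including its fragments, to the chromosomal signal. Neither 16S normalisation nor the empty-vector and mupirocin controls can subtract that contribution. Leaky expression may also raise the relE baseline, distorting the fold change further.

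The relB and relF probes remain specific to the chromosome, so comparing them will tell you how evenly the two ends accumulate. To measure the middle, use a plasmid relE with enough synonymous changes at the probe site to abolish binding, and confirm that in a strain lacking chromosomal relBEF.

As designed, relB should rise and relE will probably show a larger increase, particularly early on, unless its uninduced background is high. That difference would include plasmid expression and could not be attributed to position in the operon.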